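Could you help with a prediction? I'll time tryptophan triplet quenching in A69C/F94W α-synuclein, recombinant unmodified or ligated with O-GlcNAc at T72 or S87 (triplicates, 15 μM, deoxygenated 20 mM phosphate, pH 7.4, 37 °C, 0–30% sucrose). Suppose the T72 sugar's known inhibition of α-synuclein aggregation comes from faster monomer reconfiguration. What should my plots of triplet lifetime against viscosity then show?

You should see three roughly straight lines, with lifetime rising with viscosity, and the T72 line should be shallower than the unmodified one. Your hypothesis doesn't fix the S87 result, but if its weaker inhibition works the same way, its slope should lie between the two or near the unmodified slope.

The observed lifetime is approximately 1/kR + 1/kD, where kR is the reaction-limited quenching rate and kD is the rate at which diffusion brings W94 and C69 together. Only the second term scales with viscosity, so faster reconfiguration reduces the slope. The intercept, 1/kR, reflects how close the probes are at equilibrium and need not change. If it does, use it to constrain the distance distribution before converting each slope to an intramolecular diffusion coefficient, since compaction also speeds contact. That coefficient should be larger for T72 than for unmodified protein.

Could the probes themselves make these poor stand-ins for the native sequences? They may shift absolute aggregation rates, but all three proteins carry them, so they would have to alter the sugar's effect specifically to upset the comparison. Although C69 is near T72, these are modest substitutions, small for small and aromatic for aromatic, with essentially no change in charge and no fold to disrupt. They are unlikely to reorder the proteins, and the shallower T72 line remains the prediction.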